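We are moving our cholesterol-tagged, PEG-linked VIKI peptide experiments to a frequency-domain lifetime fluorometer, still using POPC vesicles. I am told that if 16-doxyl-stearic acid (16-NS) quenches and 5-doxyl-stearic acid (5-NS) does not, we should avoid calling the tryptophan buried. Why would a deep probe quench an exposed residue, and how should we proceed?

These peptides give that pattern with an at least partly exposed tryptophan, however you measure the lifetime. The cause is unsettled. The 16-doxyl group may snorkel to the interface, which leaves the missing 5-NS quenching unexplained. Alternatively, 16-NS may enter peptide aggregates while free peptide supplies some of the signal indicating exposure.

Either way, assign no depth. Confirm binding through a falling di-8-ANEPPS excitation ratio, and compare acrylamide quenching and emission spectra with and without vesicles. Report at least partial exposure when most of the acrylamide quenching persists and emission moves red.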